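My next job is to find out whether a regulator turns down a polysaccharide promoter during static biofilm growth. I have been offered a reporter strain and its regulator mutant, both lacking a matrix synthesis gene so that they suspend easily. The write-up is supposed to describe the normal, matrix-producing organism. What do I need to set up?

I need the matrix-producing pair as well, because a common deletion needn't cancel out. In static *Vibrio fischeri* ES114 with calcium, losing LitR about doubles the sypA reporter without sypQ, but does almost nothing with it. My system needs its own check.

I'll grow all four together under biofilm conditions, include films and clumps, and compare replicated mutant-to-control ratios. If they disagree, I'll report both and try whole-culture harvests, mechanical lysis and activity per total protein, an untested way forward. I'll adopt the intact value only after verifying recovery, lysis and normalisation.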